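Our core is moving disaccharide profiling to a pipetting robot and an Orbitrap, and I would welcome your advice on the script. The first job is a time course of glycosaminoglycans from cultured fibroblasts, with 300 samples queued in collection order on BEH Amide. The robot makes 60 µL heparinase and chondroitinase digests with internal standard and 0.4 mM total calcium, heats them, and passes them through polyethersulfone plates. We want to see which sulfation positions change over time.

A quick run could mistake declining column performance for changing sulfation. Accurate mass cannot distinguish positional isomers, and BEH Amide reportedly soon stops resolving them when calcium-containing digests are injected without EDTA. Heating and filtering leave that calcium in solution.

The key edit is one dispense between digestion and heating. Give every well, standards and blanks too, 3.2 µL of 50 mM EDTA. The resulting 2.5 mM is roughly six times your calcium and is there to preserve the column.

Then program 10 minutes sealed at 95 °C and 5 minutes at 3,400 × g. Filter the supernatant through 30 kDa regenerated cellulose, because your polyethersulfone plates, like polypropylene ones, can fill full scans with PEG-like peaks. Finish with one volume of acetonitrile in glass inserts.

Randomize the queue and intersperse a pooled digest to follow isomer resolution. Support for this precaution is slim, and calcium is only the suspected cause, so validate it in your matrix. Use a spare column to check how much signal EDTA costs.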